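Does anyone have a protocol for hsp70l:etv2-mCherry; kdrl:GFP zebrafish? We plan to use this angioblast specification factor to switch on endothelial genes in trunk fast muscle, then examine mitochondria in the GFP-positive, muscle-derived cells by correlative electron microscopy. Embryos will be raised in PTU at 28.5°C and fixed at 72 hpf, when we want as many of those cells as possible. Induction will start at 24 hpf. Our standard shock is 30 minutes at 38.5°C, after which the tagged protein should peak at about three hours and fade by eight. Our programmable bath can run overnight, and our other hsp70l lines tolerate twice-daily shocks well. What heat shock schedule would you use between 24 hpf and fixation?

A shock at 24 hpf should give peak Etv2 at about 27 hpf and little by 32. That leaves forty hours before fixation without the induced protein, which makes repeated shocks tempting. Whether they help depends on what has to last through those hours.

Etv2 normally acts briefly. It switches on endothelial regulators, including Fli1 and Erg, which maintain the programme after Etv2 declines. A muscle cell that crosses that threshold should therefore have a way to keep kdrl active. The fading of mCherry need not mean that the response has ended.

The reporter adds its own memory. Suppose GFP production stopped altogether at 36 hpf, and the protein had a half-life of roughly a day. About a third would remain at fixation, and muscle fibres do not dilute it by dividing. A strongly responding cell should still be visible, even in that pessimistic case.

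Could later shocks recruit additional cells? At 24 hpf, fast fibres are newly differentiating, but by 36 or 48 hpf they have had another half day or more to consolidate their identity. I would expect their willingness to switch to fall steeply, so each later pulse would act mostly on cells that have already responded or become resistant.

Meanwhile, the cost would accumulate. Your other lines show that the heat itself is tolerable, but they do not express a potent vascular regulator throughout the body. Three more pulses would quadruple that exposure, risking oedema and poor circulation, which could cost you cells and alter the very mitochondria you want to examine. PTU is unlikely to affect this balance, and the bath's overnight capability is no reason in itself to use it.

I would give one 30-minute shock at 38.5°C at 24 hpf, then keep the embryos at 28.5°C until fixation. Select those with strong mCherry at about 27 hpf, and count GFP-positive muscle-derived cells in the first clutch at 48 and 72 hpf before booking the electron microscope. I am reasonably confident that one pulse will give the best usable yield, though less sure how many responding cells will survive to the end.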